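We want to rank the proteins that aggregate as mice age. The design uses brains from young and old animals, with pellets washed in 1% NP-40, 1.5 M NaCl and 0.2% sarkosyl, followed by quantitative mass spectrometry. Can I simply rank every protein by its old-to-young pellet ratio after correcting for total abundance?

That ranking is unsafe for proteins that bind the cytoskeleton. Your washes sound thorough, but they leave actin in rodent brain pellets together with aggregates. Correcting for total abundance cannot tell you why a protein sedimented.

Even the direction can mislead. In some post mortem human cortex, actin-binding TRIOBP-1 falls in mild pellets from psychiatric patients while turning up more often in their stringent pellets, and total levels do not follow diagnosis. Whether ageing mice show anything similar is an open question, which you can test by splitting pilot homogenates between both preparations.

For the stringent arm, extract twice in cold 0.5% Triton and wash twice in 1.6 M sucrose with Triton. Digest for 16 hours with DNase I in 1 M NaCl containing magnesium and calcium. Wash once without enzyme and twice in 0.5% sarkosyl, pelleting washes at 130,000 × g for 45 minutes.

Include brain with aggregated DISC1 as a retention control, since aggregated tau is only partly recovered. Build your ranking from the preparation whose blots show DISC1 retained and actin undetectable.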